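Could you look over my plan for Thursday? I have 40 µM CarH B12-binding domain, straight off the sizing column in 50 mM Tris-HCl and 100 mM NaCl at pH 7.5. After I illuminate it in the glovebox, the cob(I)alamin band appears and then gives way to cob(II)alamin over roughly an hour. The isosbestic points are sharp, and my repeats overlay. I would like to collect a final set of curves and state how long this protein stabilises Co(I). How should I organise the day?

Spend it comparing buffers. CarH-bound Co(I) becomes Co(II) faster in Tris than in phosphate, so your curves understate what the protein can sustain. Sharp isosbestic points and matching repeats cannot reveal this, because every sample shares the same solution.

Exchange half your stock thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised recipe. Dilution is inadequate, since a tenfold step leaves 5 mM Tris. Run both halves with matched pH, ionic strength, temperature, degassing and illumination.

Record 388 nm for Co(I) and 475 nm for Co(II). If the traces are exponential, fit A(t) = A∞ + ΔA·exp(−kt) and calculate each half-life as ln(2)/k. Freeze aliquots along the way to confirm by EPR that Co(II) grows.

If the rates differ, add Tris back to a phosphate sample. Decay that accelerates with dose implicates the Tris, although direct reaction, impurities and effects on the protein all remain possible.

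Quote the phosphate half-life as a lower bound, together with the buffer, concentration, pH and temperature.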